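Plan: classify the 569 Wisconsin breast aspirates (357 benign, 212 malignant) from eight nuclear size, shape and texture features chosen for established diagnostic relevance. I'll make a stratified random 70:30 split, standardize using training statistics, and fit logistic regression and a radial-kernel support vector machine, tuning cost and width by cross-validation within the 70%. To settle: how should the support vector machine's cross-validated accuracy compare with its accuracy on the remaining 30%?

Let's follow an aspirate to the final score. The needle samples part of a lesion, some nuclei are outlined, and their measurements become one row of eight numbers. Cells the needle missed and features we dropped are left behind, which limits both accuracies equally. Because we chose the features from established relevance, we haven't used these labels to pick lucky predictors.

Our row then joins either about 398 training cases or about 171 test cases. Its nuclei travel together, so they cannot appear on both sides, and stratification keeps each side about 37% malignant. Next we scale it using training statistics. Scaling before cross-validation lets each validation fold slightly influence the means and standard deviations, but that carries no labels and is negligible with hundreds of cases.

Now we fit and tune, and here noise could turn into apparent skill. The machine may memorize quirks of its training rows, but cross-validation scores rows left out of each fit. What survives is the luck of choosing the best cost and width. To mislead us, that would need to add several percentage points. With only two settings, eight informative features and many neighbouring settings making almost identical predictions, we should expect roughly one point or less.

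Finally, each test row becomes a right or wrong call, worth about 0.6 points. At around 95% accuracy, the test score has a standard error of roughly 1.7 points, larger than the likely tuning bias.

We should therefore expect the two accuracies to agree closely, both roughly in the mid-90s and usually within two or three points. The cross-validated figure may be slightly higher on average, but the test figure could easily come out ahead on this particular split. The plan is sound as it stands.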